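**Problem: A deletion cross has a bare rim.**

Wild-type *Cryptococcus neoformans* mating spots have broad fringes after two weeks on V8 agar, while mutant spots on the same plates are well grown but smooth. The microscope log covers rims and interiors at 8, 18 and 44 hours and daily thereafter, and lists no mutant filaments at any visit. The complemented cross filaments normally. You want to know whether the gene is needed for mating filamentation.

A hasty call from a late rim can label a repressor as an activator. That happens when a mutant cross filaments early, at around 8 hours, and then ends up with a thinner fringe than wild type. Such a cross needs its onset timed and its sparse interior scored on diluted slide spreads. Reports of that reversal vary between labs, so check it with parallel slides and spots whenever a mutant makes a reduced fringe.

Here, the log covers the early window and shows that filaments never appeared anywhere. There was no early burst for the late rim to conceal, and ordinary spots are adequate for detecting complete sterility. Proceed with the standard reading.

1. Confirm from the strain records that the partners were of opposite mating types.
2. Repeat the spots with an independent deletion isolate, keeping wild-type and complemented crosses on the same plate.
3. Score filaments as present or absent.

If the repeat is also smooth, report that the gene is required for mating filamentation under these conditions.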